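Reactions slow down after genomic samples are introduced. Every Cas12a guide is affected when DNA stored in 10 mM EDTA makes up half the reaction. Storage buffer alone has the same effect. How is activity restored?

Add back magnesium. Your samples bring 5 mM EDTA into the reaction, which ties up about 5 mM of the magnesium Cas12a needs for cleavage. The storage buffer control supports this.

Add an extra 5 mM MgCl2 (final) on top of the usual amount, for example 1 µL of 100 mM per 20 µL reaction. To confirm, test 0, 2.5, 5, 7.5 and 10 mM extra in reactions containing storage buffer, and pick the lowest that matches an EDTA-free control.

If that is inconvenient or recovery is incomplete, there are other options:

- With plenty of target, reduce the sample to 10% of the reaction or less, which leaves at most 1 mM EDTA.
- With scarce target, clean up the DNA with beads or ethanol precipitation and recover it in a small volume of 10 mM Tris. This also removes any salt or detergent.
- If magnesium only partly helps, check the pH, since EDTA releases protons as it binds magnesium and can shift a weak buffer.

Put the magnesium in the master mix rather than the DNA stocks, where EDTA protects against nucleases, and give standards and blanks the same amount of storage buffer. Store future preps in Tris with 0.1 mM EDTA.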